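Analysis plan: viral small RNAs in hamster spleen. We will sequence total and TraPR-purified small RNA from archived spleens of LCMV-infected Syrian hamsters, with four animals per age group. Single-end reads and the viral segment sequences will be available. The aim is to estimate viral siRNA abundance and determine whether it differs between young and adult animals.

A viral read can have the length of an siRNA without being one. With LCMV Armstrong, terminal reads bearing a non-templated 5′ G create a 20-nt peak in mouse spleen, and 21-nt terminal reads enter the siRNA window in mouse stem-cell TraPR libraries. This pattern is not established in hamsters, so we will check for it before relying on a simple 21–23-nt total.

1. We will map 18–32-nt reads to a joint hamster and viral reference with complete termini. STAR will allow soft-clipping and require at least 16 matched bases and a mismatch fraction of at most 0.1.

2. Read length will include up to three soft-clipped bases. Multimappers will count once, and counts will be expressed per million 18–32-nt reads.

3. We will flag reads starting at any segment terminus with a non-templated 5′ G, seen as a trailing C in reverse-strand records. We will inspect the reference first, since an included G would align as a match.

4. We will assess 22-nt phasing on each strand within the terminal 100 nt and across each segment, because whole-segment analysis can hide a terminal signal. Stacked terminal reads share a register whatever their origin, so evidence of dicing requires further 22-nt steps inward. Internal reads will receive the usual length, strand and phasing checks.

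5. For every animal, we will compare 21–23-nt counts, length peaks and phasing with and without flagged reads. This tests their influence on the age comparison, but cannot distinguish breakdown fragments from Dicer products.

Rejecting flagged reads as siRNAs would require their persistence at similar levels in total small RNA from matched Dicer-null cells, normalized to spike-ins and viral RNA load because Dicer loss removes most miRNAs. We lack that material, and filtering has no proven advantage in accuracy. We will therefore report both counts if any conclusion changes, and the ordinary count if none does.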